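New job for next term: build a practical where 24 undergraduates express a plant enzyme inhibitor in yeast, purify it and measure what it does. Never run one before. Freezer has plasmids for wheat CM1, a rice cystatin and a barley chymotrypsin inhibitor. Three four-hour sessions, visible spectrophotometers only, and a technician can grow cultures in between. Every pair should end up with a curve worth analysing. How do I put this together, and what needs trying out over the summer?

I'd build it around the barley chymotrypsin inhibitor, which is small and gives a sensitive colour assay at 405 nm with a p-nitroanilide substrate. The rice cystatin with papain and BAPNA is a good reserve, though it needs more inhibitor and fresh reducing agent. Skip CM1: although it is called an amylase/trypsin inhibitor, it can come out of Pichia soluble yet inhibit neither enzyme, so even pairs with a good prep could get a flat line.

Assuming secreted, His-tagged expression in Pichia, students start inductions from the technician's cultures in session one, then measure enzyme rates to practise the assay. The technician feeds methanol for three days, harvests and adjusts the supernatant to pH 7.5 to 8. In session two, pairs purify from about 50 mL on 0.5 mL gravity nickel columns, desalt, and run a Bradford and gel. In session three, they preincubate enzyme with eight inhibitor concentrations in duplicate, read each for two minutes, and fit a curve. Have them try tenfold dilutions first to find their range.

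Over the summer, sequence the plasmids to confirm the host, tag and secretion signal, then compare expression and activity of the barley and rice proteins. Try both chymotrypsin and subtilisin, aiming for an uninhibited rate near 0.1 absorbance units per minute, and check that empty-vector material doesn't inhibit. Tight binding may give a nearly straight titration, which makes a good analysis exercise.

Finally, have a novice rehearse it against the clock, and freeze enough tested inhibitor for all twelve pairs, so a failed prep still ends in a curve.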